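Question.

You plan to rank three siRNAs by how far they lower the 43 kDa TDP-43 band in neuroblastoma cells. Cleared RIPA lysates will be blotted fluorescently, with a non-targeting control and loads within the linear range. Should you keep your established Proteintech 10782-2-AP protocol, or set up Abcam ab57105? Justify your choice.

Model answer. Saturation could flatten the differences, but the loads are in the linear range.

The target has several forms, and a probe that overlooks some will understate their sum. Thus antithrombin binding can disappear from cells that retain most of a sugar modification, because it recognises only certain versions. Similarly, though for unknown reasons, this polyclonal can miss basal 35 kDa TDP-43. Reports conflict, so fragment studies should check it against ab57105.

That matters only when the overlooked form belongs in the measurement. This ranking uses full-length protein alone, for which either antibody is suitable.

Keep the established protocol. Subtract local background, divide each 43 kDa signal by its loading control, and rank the siRNAs relative to the non-targeting sample across biological replicates.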